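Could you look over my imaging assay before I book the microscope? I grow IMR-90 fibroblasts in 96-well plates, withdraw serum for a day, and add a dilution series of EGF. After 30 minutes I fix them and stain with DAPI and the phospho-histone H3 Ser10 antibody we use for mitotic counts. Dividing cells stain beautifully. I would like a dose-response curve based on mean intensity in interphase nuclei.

Add matched wells stained for H3K9me2S10ph, and build your main curve from those. In starved fibroblasts, the detectable phosphate gained after EGF sits beside dimethylated lysine 9. That neighbor blocks many Ser10 antibodies, whether the histone is on a membrane or in a nucleus. You could get brilliant mitotic cells and a falsely flat curve.

First, dot 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides onto nitrocellulose and try both antibodies. Accept the new one only if it recognizes just the doubly modified peptide.

On the plate, include 750 pM EGF, block with BSA, and keep interphase signals within each stain's linear range. Exclude mitotic nuclei, which carry abundant dual mark, and compare DNA-content profiles across doses. Divide each well's background-corrected intensity by the vehicle mean for that antibody. Wells pretreated with the MSK inhibitor SB747651A (5 µM, two hours) should lose the increase.

Laboratories have not all found the same pattern, so plot your conventional stain separately and see which mark responds in your cells.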